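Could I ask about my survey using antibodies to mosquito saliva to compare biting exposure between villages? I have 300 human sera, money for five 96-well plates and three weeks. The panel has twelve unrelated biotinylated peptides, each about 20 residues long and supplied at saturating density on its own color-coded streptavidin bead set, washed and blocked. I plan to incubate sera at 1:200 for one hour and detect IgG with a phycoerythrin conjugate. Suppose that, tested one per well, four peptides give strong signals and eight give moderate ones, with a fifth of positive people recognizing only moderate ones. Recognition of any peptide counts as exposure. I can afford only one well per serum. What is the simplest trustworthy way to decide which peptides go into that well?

My first thought is to put all twelve in, since the bead colors keep their signals separate. Keeping only the four strong peptides would miss a fifth of positive people, possibly unevenly across villages, so I would need a good reason to drop any.

Could the moderate peptides work alone but fail in company? They would compete for space if loaded together onto one surface, but each already saturates its own bead set. They could compete for antibody if they shared epitopes, but they are unrelated, so a strong peptide should not remove the IgG that recognizes a moderate one. Migration between beads should be negligible over an hour, given washed, blocked beads and the stability of biotin binding. Serum dilution stays at 1:200, and the conjugate is normally in excess, so neither gives me a reason to expect suppression in the mixture.

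What does change is the number of chances to call someone positive. With any peptide counting as exposure, twelve cutoffs that each admit 1% of unexposed people could together admit up to 12 × 1% = 12%. That risk calls for care in scoring, but it does not justify discarding informative peptides.

I also see no budget obstacle. Five plates provide 5 × 96 = 480 wells, leaving 480 − 300 = 180 for blanks and reference sera.

So I would pool all twelve bead sets in each well and read them separately, with no peptide selection experiment. My one precaution is to set the cutoffs using unexposed sera run on the same mixture, choosing them for the specificity of the whole panel. I am quite confident that the signals will track the single-peptide results and retain the people who recognize only moderate peptides, apart from some near the cutoff.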